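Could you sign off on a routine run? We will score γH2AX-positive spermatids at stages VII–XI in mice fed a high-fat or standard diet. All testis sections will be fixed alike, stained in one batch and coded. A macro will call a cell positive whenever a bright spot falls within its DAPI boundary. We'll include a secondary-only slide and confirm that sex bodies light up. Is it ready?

Most people would ask about staining variation between groups, but identical fixation and a single batch deal with that. What catches my eye is that the macro identifies a spot purely by position. Antibodies sometimes bind things besides their target, and if one of those things hugs the boundary, software will count it as inside.

In your cells the acrosome sits in just that position. Staining there would inflate the positive fraction, and an uneven mix of stages could then look like an effect of diet. Your secondary-only slide would still be dark and your sex bodies bright.

I would run a pilot first, because anti-γH2AX may recognize something in the developing acrosome. That hasn't been established, and some labs find round spermatids free of such signal. Stain normal testis for γH2AX, DAPI and peanut agglutinin (about 5 µg/mL), acquire the channels sequentially in 0.3 µm slices, and check every stage you intend to score. Where γH2AX follows the lectin, have the macro remove the acrosome, expanded by the measured blur, and log inseparable cells as unscorable. Leave the other stages unmasked. For elongating spermatids, which normally contain true γH2AX, replace the positive call with mean background-subtracted intensity at matched steps.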